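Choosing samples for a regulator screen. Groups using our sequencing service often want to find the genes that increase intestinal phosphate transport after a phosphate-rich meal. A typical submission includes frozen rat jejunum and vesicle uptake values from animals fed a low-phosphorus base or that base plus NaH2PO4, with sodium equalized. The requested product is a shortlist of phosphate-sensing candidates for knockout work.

1. Establish what the diets changed before sequencing. Reaching 1.2% phosphorus from 0.1% with NaH2PO4 adds roughly 280 mmol of acid per kilogram. Equalizing sodium leaves this uncontrolled, so the shortlist could contain acid-responsive genes.
2. Request a pH-matched diet. Per kilogram, begin with 41.3 g K2HPO4 and 17.7 g NaH2PO4, then adjust it and the base to pH 7.2 in identical water slurries.
3. Balance sodium and potassium, and check blood bicarbonate and urine pH, because matched foods can still impose different metabolic acid loads.
4. Feed the base, acidic and matched diets in parallel, with the same timing and recorded intake. The uptake increase being screened for has not been reproduced with matched diets. However, the data are few, laboratories differ, and acid is not a proven cause, so verify it locally.
5. Measure uptake directly, since expression may not track transport. Screen for phosphate-driven activators only if both rich diets raise it. If only the acidic diet does, label the candidates as responses to that formulation.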